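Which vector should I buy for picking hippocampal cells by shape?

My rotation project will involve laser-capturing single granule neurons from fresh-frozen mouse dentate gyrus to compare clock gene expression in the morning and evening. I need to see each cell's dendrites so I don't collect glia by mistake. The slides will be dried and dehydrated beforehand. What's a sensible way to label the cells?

Most people would reach for plain GFP or mCherry, but both vanish from fresh-frozen mouse brain after air-drying, ethanol and xylene. The transmembrane fusions ChR2-YFP and eNpHR3.0-YFP keep granule cell somata and dendrites recognizable.

For cell bodies alone, you could first try soluble tdTomato with optimized handling, embedding fresh and keeping sections frozen until rapid dehydration. Since you need dendrites, buy either fusion and label about 10% of granule cells. Dry 10–12 µm sections on glass for five minutes, run 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute), then capture immediately.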